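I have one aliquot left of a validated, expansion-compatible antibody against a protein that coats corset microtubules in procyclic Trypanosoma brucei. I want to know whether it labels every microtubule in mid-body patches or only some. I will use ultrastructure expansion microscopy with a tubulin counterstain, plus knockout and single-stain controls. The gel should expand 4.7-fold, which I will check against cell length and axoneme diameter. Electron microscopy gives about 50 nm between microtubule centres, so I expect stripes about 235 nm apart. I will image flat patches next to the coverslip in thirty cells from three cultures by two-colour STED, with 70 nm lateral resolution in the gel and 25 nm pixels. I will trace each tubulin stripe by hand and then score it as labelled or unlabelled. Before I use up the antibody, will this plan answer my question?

Your stripes have width as well as spacing, so the gap between them is what counts. A microtubule is about 25 nm across and becomes roughly 120 nm in the gel. Primary and secondary antibodies can add about 20 nm on each side. Had they been attached before expansion, that offset would grow with the gel and could close the gap. In ultrastructure expansion you stain afterwards, so each stripe should be about 160 nm wide on a 235 nm repeat. Your 70 nm resolution will soften the edges but leave distinct peaks, with about nine pixels per repeat.

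The coat will sit somewhat outside the tubulin and may give broader stripes. Even so, a bare microtubule should appear as a trough where the tubulin channel has a peak, since its neighbours' centres are more than three resolution widths away. Tracing tubulin first is valuable here, because you will find the microtubules independently of the signal you are scoring.

Could the far side of the corset fill in those troughs? At mid-body it should lie several micrometres away after expansion, well outside the focal plane. Choosing flat patches near the coverslip also limits foreshortening and optical aberration. Shrinkage on mounting or uneven expansion could narrow the spacing, but you are checking expansion at two scales, and the tubulin stripes will show the local spacing in every image.

False labels from bleed-through or nonspecific binding are covered by your single-stain and knockout controls. False blanks could arise if the tubulin antibodies crowded out the other one, but expansion opens up the structure, and the sample stained only for the coat would reveal a substantial loss. Random missed epitopes should leave short gaps, which are unlikely to mimic a stripe that stays empty along its length between labelled neighbours. Thirty cells from three cultures will show whether such stripes recur.

Yes, I think this plan is very likely to answer your question for the patches you sample. Go ahead and use the aliquot as planned.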